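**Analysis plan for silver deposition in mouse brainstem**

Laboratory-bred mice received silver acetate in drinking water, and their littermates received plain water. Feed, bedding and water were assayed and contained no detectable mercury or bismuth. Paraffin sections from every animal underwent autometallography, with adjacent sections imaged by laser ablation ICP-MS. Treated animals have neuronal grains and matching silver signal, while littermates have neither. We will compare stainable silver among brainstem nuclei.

We will attribute the grains to silver. That reading is unsafe in human autopsy tissue, where unknown exposures mean that mercury or bismuth could seed grains even where silver appears on the map. Such tissue needs a cyanide silver-removal control. These mice had a source of only one of the three metals, and their littermates are unstained, so we will omit that control. For each nucleus, we will calculate the percentage of neurons bearing at least ten grains and compare nuclei within animals, treating the mouse as the independent unit.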